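A prion researcher would naturally assume that disease-associated protein becomes smaller after protease digestion, as it does in suspension. Dried onto steel, however, it can survive at its original size, possibly because attachment shields the cutting sites. Insisting on the smaller band lets contaminated steel pass as clean.

More generally, a criterion drawn from familiar positives will consistently miss any class of real cases that lacks the chosen trait.

**Exercise**

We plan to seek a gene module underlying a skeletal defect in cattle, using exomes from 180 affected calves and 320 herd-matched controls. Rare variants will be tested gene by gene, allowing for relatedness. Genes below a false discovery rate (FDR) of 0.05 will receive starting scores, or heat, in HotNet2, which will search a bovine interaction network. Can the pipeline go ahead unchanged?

**Solution**

The plan disposes of candidates on one score before their connections are examined, which favours conspicuous cases over equally real, quieter ones. Significance stands in for the smaller band, and causal genes with few carriers for the unshifted protein. We should suspect that the defect will appear to involve fewer genes than it does.

The cutoff should change, but the analogy cannot say how far. In human-like data of this size, HotNet2 picks connected genes from those already heated, and may refuse fewer than 20. Heating 50 or 100 can leave under half its output causal, and local FDR inflection points are erratic.

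For cattle, simulate connected causal genes in your own network and check that a looser rule recovers more at tolerable precision. The rule to try is FDR < 0.5 among network genes, replaced by the best 20 whenever fewer qualify. Assign those −log p and leave the remainder at zero.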